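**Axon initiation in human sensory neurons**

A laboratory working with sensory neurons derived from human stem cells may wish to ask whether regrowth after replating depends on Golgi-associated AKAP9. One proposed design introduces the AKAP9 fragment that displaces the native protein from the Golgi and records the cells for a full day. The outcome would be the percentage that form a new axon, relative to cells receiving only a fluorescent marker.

A hasty count could report dying cells as blocked regrowth. The fragment reduces long-term viability in cultured adult rat dorsal root ganglion neurons; in human cells this is not established and needs checking. Restrict it to short readouts in healthy cells, and begin long recordings with CRISPR knockout, confirmed by staining, beside a non-targeting guide. Tally deaths separately from initiation. Losing Golgi AKAP9 may itself be harmful, so knockout could merely delay trouble. Track survival a day past filming, and conclude that initiation is impaired only if knockouts survive as well as controls.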